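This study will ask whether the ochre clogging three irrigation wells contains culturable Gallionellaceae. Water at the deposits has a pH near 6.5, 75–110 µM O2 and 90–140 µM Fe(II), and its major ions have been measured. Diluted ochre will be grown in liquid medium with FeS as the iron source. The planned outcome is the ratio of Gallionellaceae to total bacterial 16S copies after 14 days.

These deposits are well oxygenated, whereas cultured cells sinking with their oxides onto FeS would receive almost no oxygen. Low ratios could therefore reflect the tube. We will set slanted FeS plugs on plain agarose, leaving an FeS-free shelf, and add medium matching each well's major ions beneath an air headspace. Shelf O2 and Fe(II) will be measured in uninoculated controls and brought toward well values through plug size or liquid depth. Only shelf precipitates will enter the analysis. Because the design has seen little testing, negative cultures will not establish absence.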